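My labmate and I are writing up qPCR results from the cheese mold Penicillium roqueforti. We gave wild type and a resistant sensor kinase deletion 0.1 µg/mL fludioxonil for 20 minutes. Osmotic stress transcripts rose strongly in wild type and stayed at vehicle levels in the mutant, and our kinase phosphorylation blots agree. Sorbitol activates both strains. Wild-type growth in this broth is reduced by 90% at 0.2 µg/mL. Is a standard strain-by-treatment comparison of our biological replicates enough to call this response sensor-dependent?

Yes, it is. Experiments like this run into trouble when the dose is many times higher than growth inhibition requires. Excess fludioxonil can then activate the pathway by another route, making a resistant mutant respond and its sensor look less important than it is. The remedy is to scale the dose to the wild-type IC90 and titrate down.

Your dose is 0.1/0.2, or half the IC90, and it already gives a clear wild-type response. You are therefore in the range where dependence should be judged. The sorbitol control also shows that the mutant's pathway can still be switched on.

Fit your normalized Ct values with strain, treatment and their interaction, using independent cultures as replicates. The interaction tests whether induction differs between strains. Plot all four groups so that readers can see any baseline shift, and give the mutant's fold change with its confidence interval. Then state that the response to 0.1 µg/mL fludioxonil requires the sensor under your culture conditions. That claim needs no additional doses.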